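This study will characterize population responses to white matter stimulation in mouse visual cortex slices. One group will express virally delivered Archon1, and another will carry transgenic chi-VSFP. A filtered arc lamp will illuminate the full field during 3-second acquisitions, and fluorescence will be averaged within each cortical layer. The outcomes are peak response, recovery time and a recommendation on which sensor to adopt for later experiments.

The conventional starting point would be to assign each sensor a bleaching allowance from the literature, leaving almost none for Archon1. We will measure drift directly, because values from laser-excited single cells do not forecast the behavior of lamp-excited tissue. We provisionally expect Archon1 recordings to be dimmer and to decline by several percent, versus around one percent for chi-VSFP. Little evidence supports these figures, and our groups also differ in expression method.

Every field will contribute blank sweeps, identical except that no stimulus is delivered. Drift will be defined on unfiltered blanks as 100 × (F_start − F_end) / F_start and presented beside resting intensity and absolute loss. Nonexpressing slices will provide background estimates for each filter set.

Peak and recovery will be measured after subtracting the mean blank and dividing by resting fluorescence. One blank per field will be withheld and corrected likewise, and slow components within its residual will not be interpreted.

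The recommendation will score drift and sensitivity separately, since the sensor that responds most may also fade most.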